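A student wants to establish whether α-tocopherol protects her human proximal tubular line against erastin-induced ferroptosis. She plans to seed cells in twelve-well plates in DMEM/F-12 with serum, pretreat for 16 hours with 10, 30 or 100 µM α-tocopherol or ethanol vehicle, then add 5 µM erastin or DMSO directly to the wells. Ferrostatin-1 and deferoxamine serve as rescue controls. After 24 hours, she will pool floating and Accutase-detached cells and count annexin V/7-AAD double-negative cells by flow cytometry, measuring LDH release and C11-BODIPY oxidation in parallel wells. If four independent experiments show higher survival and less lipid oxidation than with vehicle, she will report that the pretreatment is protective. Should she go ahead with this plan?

Erastin restricts cystine uptake and depletes glutathione, while α-tocopherol interrupts lipid radical chains, so protection is chemically plausible. I am looking for a way she could see it convincingly without the cells really surviving.

Ferroptotic cells can fragment and disappear from a flow gate, inflating the apparent live fraction. However, she collects floating cells, and LDH release in separate wells reports rupture without depending on cell recovery. Annexin V and 7-AAD do not identify ferroptosis, but she uses them only to score survival, with ferrostatin-1 and deferoxamine testing the mechanism. Serum contributes some tocopherol and LDH, but these are shared across groups, and inadequate killing would be obvious in the erastin wells without rescue.

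Could tocopherol simply keep C11-BODIPY from oxidising while the cells die anyway? It suppresses probe oxidation through the same radical trapping that protects membrane lipids, and neither survival measurement depends on that probe. I cannot see a likely artefact that would move all three readings together. The solvents also have their own controls.

The step that no control separates is adding erastin directly to the wells, which leaves tocopherol present throughout the challenge. That would matter if she claimed that prior loading gives lasting protection after removal. Her question, though, is whether α-tocopherol protects this line, and pretreatment with continued exposure answers it. Direct inactivation of erastin is chemically unlikely, and sequestration seems a poor explanation at the lower doses in medium already rich in serum proteins and lipids. A washout would therefore address a different question.

I would tell her to go ahead as planned. If survival rises, LDH release and lipid oxidation fall, and both rescue controls work, I would be quite confident that this regimen protects her line, with little risk of a misleading result.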